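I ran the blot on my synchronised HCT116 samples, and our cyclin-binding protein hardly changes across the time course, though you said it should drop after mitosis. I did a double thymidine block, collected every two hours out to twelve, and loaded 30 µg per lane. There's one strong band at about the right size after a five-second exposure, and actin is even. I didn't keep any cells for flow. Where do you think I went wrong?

You may not have gone wrong, but I suspect the blot first. A strong band in five seconds could be saturated, hiding a severalfold drop, and actin at 30 µg often looks even for the same reason. Rerun 5 to 10 µg with a twofold dilution series of one sample, using a digital imager and a total protein stain.

The other main possibility is that too few cells had left mitosis. Double thymidine releases them from G1/S, and HCT116 usually divide around eight to ten hours later, so a slow or incomplete release leaves little G1 in your series. You can check without flow by probing the same lysates for cyclin B1 and phospho-histone H3 (Ser10). Both should peak and then fall. If they are still high at twelve hours, you stopped too early, and if they are flat, the synchrony or release failed.

In either case, repeat with three warm washes at release and collect to sixteen hours, keeping floating cells and fixing some of each sample in 70% ethanol for flow. For a sharper mitotic exit, use 100 ng/ml nocodazole for twelve hours, shake off, wash and collect hourly for six hours.

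If cyclin B1 falls and your unsaturated band stays level, check the band by siRNA. If it is specific, my prediction was probably wrong, and the protein may be regulated by phosphorylation or localisation instead.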